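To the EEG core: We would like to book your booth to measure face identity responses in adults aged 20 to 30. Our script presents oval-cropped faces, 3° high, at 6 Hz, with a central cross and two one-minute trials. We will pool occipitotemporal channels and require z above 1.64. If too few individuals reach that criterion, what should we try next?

The first thing we would examine is how much your script asks of one glimpse at a little picture. Subtle differences may be difficult to extract under those conditions, and once a stimulus evokes only a feeble response, even a clean recording can leave it buried in noise.

The subtle differences here are those between identities. A low yield could therefore send you off replacing electrodes or excluding participants when neither is at fault. You would probably also see a clear 6 Hz peak and assume that the pictures were adequate, but that peak survives at sizes where identity detection is poor.

At 3°, with two minutes of data, expect only about half your participants to pass with central fixation. Moving the cross is no dependable cure, because most people pass in some places and fail in others, and only about one in seven succeeds across five positions. Longer recordings should help, but we would enlarge the faces first, ideally before your first session.

Set their height to at least 6.7°, about two and a quarter times the present value, which is where detection stops improving appreciably. Put the cross just below the nasion, a fair compromise although its advantage is unconfirmed. Keep your z criterion, and allow time to try the eyes, nose and mouth in the roughly 15% who still miss it.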